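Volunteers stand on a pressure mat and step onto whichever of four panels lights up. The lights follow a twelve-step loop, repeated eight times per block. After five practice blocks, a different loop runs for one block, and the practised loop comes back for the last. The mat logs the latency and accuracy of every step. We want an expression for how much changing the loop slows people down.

Subtracting the two neighbouring blocks from the whole changed block will probably understate the slowing. To see why, let B be practised latency and C the initial cost.

People start adjusting within two or three loops, so latency on changed loop k is B + C × f(k), where f falls from 1. When the original returns, they must readjust, giving B + r(k). Averaging over blocks, and ignoring drift, yields:

Usual score = C × mean(f) − mean(r)/2.

Adaptation shrinks the first term, and readjustment takes away more. To approach C, measure where f is near 1 and use a baseline without r.

Plot median correct latency per loop. Fix two-loop windows beforehand, skipping any unpredictable opening steps, and calculate from each person's medians:

- Initial cost = early changed block − end of practice.
- Adaptation = (early − late changed block) − (early − late final practice block).

Track recovery separately as each return loop minus baseline.

These windows come from limited gaze evidence and are unvalidated for stepping. If your changed-block curve is flat, prefer the more precise whole-block score.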